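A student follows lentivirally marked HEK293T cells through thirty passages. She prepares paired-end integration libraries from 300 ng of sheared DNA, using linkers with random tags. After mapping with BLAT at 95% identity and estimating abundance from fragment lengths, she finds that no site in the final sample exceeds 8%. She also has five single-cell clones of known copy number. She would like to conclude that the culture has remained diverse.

**Question 1. Could a dominant clone be missing from her table?**

Yes. Its reads all share one flank, so a local difference from the reference could push nearly all of them below 95% identity. She should realign with BWA-MEM without that cutoff, requiring three exact genomic bases at the junction, 60 aligned bases and high mapping quality in repeats. Ambiguous hits should be reported separately.

**Question 2. If a large site appears, how should she measure it?**

After merging positions within about seven bases, she should divide its distinct tags by the sum over all sites. Independent molecules from a large clone often share a shear length, so length counts understate it even after maximum-likelihood correction. Raw read fractions can also come much closer, although PCR may bias them.

**Question 3. How can she tell whether her settings work?**

Each clone with k copies should yield k major sites near 1/k each. A single-copy clone diluted into polyclonal DNA should track its input, including at 50% and 75%. She must inspect every clone, since most survive strict filtering and the evidence for dropout comes from only one cell line.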